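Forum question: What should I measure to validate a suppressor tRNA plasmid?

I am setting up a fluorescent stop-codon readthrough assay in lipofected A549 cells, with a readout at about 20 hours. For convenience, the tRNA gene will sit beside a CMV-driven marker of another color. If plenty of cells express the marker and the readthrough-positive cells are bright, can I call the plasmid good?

Best answer: That verdict could approve a plasmid that has lost many of its responding cells. In this system, adding a Pol II marker to the tRNA plasmid sharply lowers the fraction showing readthrough. With CMV at 20 hours, the marker count still looks normal, and so does the brightness of the few responders left.

Make a version without the marker cassette and transfect the two side by side. Use equal plasmid copy numbers, topping up with promoterless DNA so that total mass matches. At your endpoint, compare readthrough-positive cells as a percentage of all live cells, with no marker gate.

If the marked version does worse, the first thing to try is delivering the marker on a second plasmid. Recovery isn't assured, so measure that percentage again, bearing in mind that some marked cells may have missed the tRNA plasmid. Flipping the cassette or using EF1a still leaves a large loss.

Call a plasmid good once its directly measured readthrough is enough for your work.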